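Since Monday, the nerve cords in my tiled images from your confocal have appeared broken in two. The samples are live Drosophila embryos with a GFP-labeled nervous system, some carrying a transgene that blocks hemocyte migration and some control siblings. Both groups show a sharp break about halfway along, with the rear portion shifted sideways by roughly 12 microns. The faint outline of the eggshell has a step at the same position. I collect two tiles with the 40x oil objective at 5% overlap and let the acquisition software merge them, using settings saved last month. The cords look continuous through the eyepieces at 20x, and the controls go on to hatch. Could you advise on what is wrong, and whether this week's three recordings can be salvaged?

This is almost certainly a stitching error, and the recordings are probably salvageable. A real break in the cord would not put a matching step in the eggshell, and your cords look continuous by eye.

Since it began on Monday, my first suspect is a mismatch between the scan and stage axes, from a changed scan rotation or calibration. About two degrees would give a 12 micron sideways step across a typical 40x field. Next, your saved settings may be applying an outdated pixel size or objective calibration, although that mainly duplicates or drops a strip at the join. The 5% overlap makes either problem worse because the software has little shared structure to align.

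To check, tile a grid slide or any fixed, detailed specimen with your saved settings, then with a fresh configuration at zero rotation. If only the saved settings give a step, rebuild them. If both do, send the images to whoever maintains the microscope, ask what changed around Monday, and have the stage and scanner alignment checked. If the step varies between repeats, look for a loose stage insert or a slide being dragged by the oil, then clamp it firmly and slow the stage.

For the three recordings, copy the original files and see whether they retain the separate tiles, which often appear as separate series in Bio-Formats. If so, restitch them with Fiji's Pairwise or Grid/Collection stitching, computing the overlap from the images and applying one offset to all time points. If only the merged images survive, split them at the seam and realign the halves using the eggshell. That should support overall condensation measurements, but exclude the blended strip and treat absolute lengths cautiously, since a little tissue may be missing or duplicated.

For future runs, use 15 to 20% overlap, always save the unmerged tiles, and inspect the first stitched stack before leaving. If 20x resolves what you need, it should fit the whole embryo in one field.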